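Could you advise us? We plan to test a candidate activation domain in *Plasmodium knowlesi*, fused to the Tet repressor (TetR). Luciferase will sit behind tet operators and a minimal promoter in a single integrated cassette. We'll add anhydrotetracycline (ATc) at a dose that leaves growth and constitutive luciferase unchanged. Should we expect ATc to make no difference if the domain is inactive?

Drug toxicity is the obvious concern, but your dose takes care of that. I'd look at how much ATc removes: the entire DNA-bound protein. Whenever a test ingredient and its delivery stop together, the delivery's effects get attributed to the ingredient. Acid and base fed into a well to switch a surfactant on and off produce vortices even when no surfactant forms, possibly through buoyancy.

TetR is your delivery, and in *P. berghei* it can activate a reporter alone. I can only suspect this in your species, but an inactive domain might give a convincing drop.

To find out, make a TetR-only line, also single-copy, with identical locus, promoters and reporter. Confirm similar protein levels, and measure both lines at the same stage, with and without ATc. Only a significant, repeatable excess over untreated TetR-only parasites counts as domain activity.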